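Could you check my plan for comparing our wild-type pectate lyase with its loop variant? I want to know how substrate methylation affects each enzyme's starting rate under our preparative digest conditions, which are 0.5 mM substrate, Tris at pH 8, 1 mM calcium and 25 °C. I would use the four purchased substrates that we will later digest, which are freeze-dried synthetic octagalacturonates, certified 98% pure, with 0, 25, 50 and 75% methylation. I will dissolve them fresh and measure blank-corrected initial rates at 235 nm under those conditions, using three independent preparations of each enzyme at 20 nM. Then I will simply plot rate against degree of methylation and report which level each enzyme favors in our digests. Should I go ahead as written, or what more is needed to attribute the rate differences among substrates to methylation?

The main question is whether anything besides methylation changes across your four substrates.

Calcium is the strongest candidate. The unmethylated octamer supplies 8 × 0.5 = 4 mM carboxylate against 1 mM calcium, so free calcium may rise with methylation. However, that would itself be a consequence of methylation, and it will occur in your digests too. Equalizing free calcium would take you away from the conditions you care about. Likewise, differences in saturation at 0.5 mM would matter for comparing catalytic constants, but they properly belong in your operating rates.

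Freeze-dried material can carry water and salts, but at this dilution a little residual salt is unlikely to disturb a buffered reaction. Certified 98% purity leaves little room for competing oligomers, and any modest weighing bias from moisture will carry over to your digests of the same materials.

Mild alkali can hydrolyze methyl esters and promote nonenzymatic elimination, and Tris can attack esters. These reactions are slow at pH 8 and 25 °C compared with an initial-rate measurement on fresh solutions, and your blanks account for background absorbance changes. Calcium-induced aggregation is mainly a concern with longer chains or more calcium, and scattering from the substrate would also appear in the blank.

The signal at 235 nm comes from the same conjugated double bond whether the neighboring carboxyl is free or esterified. Its absorptivity may shift somewhat, which could blur a near tie but is unlikely to reverse a clear preference. Finally, initial rates limit product effects, and three independent preparations guard against mistaking one poor batch for an effect of the loop.

Go ahead as written. I expect the wild type to favor low methylation, as pectate lyases generally do, while the variant's preference is open. I am fairly confident your plot will show which level each enzyme favors under your digest conditions.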